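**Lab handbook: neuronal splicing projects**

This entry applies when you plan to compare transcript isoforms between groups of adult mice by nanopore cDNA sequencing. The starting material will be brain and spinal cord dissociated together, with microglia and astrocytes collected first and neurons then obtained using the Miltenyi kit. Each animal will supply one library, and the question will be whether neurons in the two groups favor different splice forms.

Complete these steps on spare tissue before using study animals.

1. **Set aside some unsorted cells, then perform the usual isolation.** You need a reference because the kit's performance differs from lab to lab. It can produce at least 90% neurons or let through many oligodendrocytes or endothelial cells. Cell types splice differently, so a changed mixture can resemble an isoform switch.

2. **Count the product and measure its RNA.** Yields run from tens of thousands of cells to millions across ages and protocols, so another group's figure cannot choose your library kit.

3. **Assay both samples by RT-qPCR.** Normalize Olig2, Cldn5, Pecam1, Kcnj8, Aif1 and Gfap to Map2. A sharp decline in all six demonstrates enrichment, though not a purity percentage, and lets you skip to step 7.

4. **Where Olig2 persists, deplete with anti-O4 MicroBeads before the cocktail.** In heavily contaminated preparations of this tissue, that adds roughly 15 percentage points of purity. Some contamination will remain.

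5. **Where Cldn5 and Pecam1 persist, try CD31 MicroBeads to capture endothelium.** Take up the CD11b- and ACSA-2-depleted cells in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA. Incubate at 2–8°C with 20 µL of cocktail for 5 minutes, and then with 20 µL of anti-biotin and 10 µL of CD31 MicroBeads for 12 minutes. Dilute to 500 µL and pass through a rinsed LS column in the magnet, keeping the flow-through and two 1 mL washes.

6. **Run half of that suspension without CD31 beads.** Their degree of benefit is not established. Each extra cycle in Ct(Cldn5) − Ct(Map2) means about half the relative endothelial signal. Retain the beads if the rise is clear and enough cells are recovered.

7. **Choose one library protocol for the whole project.** Mixing protocols introduces differences of its own. Use the standard one if every sample will meet its input requirement with intact RNA. Otherwise, use a low-input, full-length cDNA protocol throughout.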